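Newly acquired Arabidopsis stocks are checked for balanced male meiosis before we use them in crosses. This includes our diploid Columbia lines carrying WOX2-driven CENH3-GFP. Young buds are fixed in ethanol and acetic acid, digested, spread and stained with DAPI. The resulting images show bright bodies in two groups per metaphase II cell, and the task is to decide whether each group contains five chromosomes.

These images arise from DAPI binding chromosomal DNA. Live GFP counts must wait for late uninucleate spores, partly because younger cells carry a green autofluorescent dot. Here the objects are stained chromosomes, so score normally.

1. Choose intact, well-spread cells, because breakage and overlap lower counts.
2. Count both groups without subtracting anything, since the green dot does not contribute.
3. Record five plus five as balanced, because diploids have ten chromosomes.
4. Check a wild-type slide alongside, since labs report mixed experience with counting artifacts and your preparations may differ.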